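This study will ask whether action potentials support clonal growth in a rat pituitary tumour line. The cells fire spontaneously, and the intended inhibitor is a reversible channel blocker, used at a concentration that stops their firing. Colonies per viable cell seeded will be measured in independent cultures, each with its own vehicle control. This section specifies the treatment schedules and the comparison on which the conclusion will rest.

A conventional clonogenic analysis compares pretreated, washed cells with controls, but those colonies grow after the inhibitor has gone. In excitable mouse small-cell lung cancer cells, tetrodotoxin given that way can increase colonies, despite suppressing them when left in. Whether pituitary cells or this blocker behave similarly is unknown, so the design will allow for that possibility.

Each culture will be divided among vehicle, 24-hour exposure with washout, and uninterrupted exposure. All arms will receive identical washes and equal viable seeding, with blocker restored immediately in the third. A non-excitable line will be included to check for effects unrelated to firing.

The primary outcome will be the ratio of colonies under uninterrupted exposure to colonies under vehicle, calculated within each culture. The washout ratio will be reported separately and never pooled with it. A washout ratio at or above 1 will rule out pretreatment as a substitute, while equal suppression in both arms may permit it for this duration. If neither arm changes, firing and its blockade will be rechecked.

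We will conclude that firing supports growth only if uninterrupted exposure reduces colonies and spares the non-excitable line.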